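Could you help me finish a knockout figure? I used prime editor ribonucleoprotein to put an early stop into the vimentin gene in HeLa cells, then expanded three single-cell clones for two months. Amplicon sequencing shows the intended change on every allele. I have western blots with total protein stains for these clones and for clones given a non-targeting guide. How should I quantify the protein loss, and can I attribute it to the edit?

Use the ordinary comparison. Normalize each vimentin band to total protein, divide by the mean of the control clones, and subtract from one. Report each clone separately, describing absent bands as below detection.

In freshly transfected cells, a targeted nickase can lower protein without editing or reducing mRNA, which calls for a nickase-only control and a sequenced efficiency. Your editor disappeared during two months of expansion, and every allele is already verified. You need no such control, and consistent loss across the clones can be attributed to the stop codon.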